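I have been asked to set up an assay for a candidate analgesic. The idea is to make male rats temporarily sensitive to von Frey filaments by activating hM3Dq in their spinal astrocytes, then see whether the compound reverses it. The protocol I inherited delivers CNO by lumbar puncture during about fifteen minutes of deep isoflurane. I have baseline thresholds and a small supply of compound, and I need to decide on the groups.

Before I allocate any compound, I need a sensitivity for it to reverse. These rats would be lying still just as their astrocytes switch on. Touch and movement at that point appear to push nociceptive synapses toward potentiation, while activation without them produces depression. I would therefore predict near-baseline thresholds after waking and on later days. Anesthetizing the vehicle group equally would only give me two flat lines.

Here is what I will do.

1. I will habituate the rats and switch to awake intraperitoneal CNO at 3 mg/kg, releasing each animal immediately. If spinal delivery is essential, I will implant catheters days ahead and pilot awake dosing, since the intrathecal route is unproven here.
2. I will standardize handling and record at least 15 minutes of activity.
3. My pilot will cross DREADD and control vector with awake and anesthetized dosing, with CNO for everyone. Anesthetized rats will be injected through a preimplanted cannula to minimize touch.
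4. I will test at about 1.5, 4.5, 24 and 48 hours. For each dosing condition, my effect is the mean DREADD change from baseline minus the mean control change. I will compare those effects and size the main experiment from the pilot's variability.
5. If the anesthetized rats show nothing, I will verify expression and confirm hypersensitivity in the awake ones. Extra animals collected at 90 minutes could add support: anesthetized dosing should give more c-Fos in Pax2-positive inhibitory neurons and less in presumed excitatory ones.
6. Only then will I compare compound with vehicle, giving them after hypersensitivity is established. A sedating pretreatment might reduce early movement and pass for an analgesic.

My pilot cannot distinguish lost sensory input from a direct action of isoflurane, but it will tell me which protocol works. I also will not assume that the results carry over to chronic pain.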